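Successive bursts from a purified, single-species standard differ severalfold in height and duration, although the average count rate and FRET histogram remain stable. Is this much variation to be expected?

Yes, severalfold variation is entirely normal for identical molecules diffusing through a confocal spot. With a stable count rate and FRET histogram, your standard is behaving as it should.

Each molecule takes a different random path through an unevenly illuminated volume. One clips the edge and gives a brief, dim burst, another crosses the centre and gives a bright one, and a third wanders in and out for several milliseconds. Photon counting noise and occasional blinking add to the spread. You therefore see many small bursts and a long tail of large ones, typically from tens to a few hundred photons and from a fraction of a millisecond to several milliseconds. FRET efficiency is a ratio of counts within each burst, so the path largely cancels out.

Carry on with your current settings. If you need a starting point for analysis, use an all-photon burst search and keep bursts with at least 50 photons. At an efficiency of 0.5, shot noise alone gives a standard deviation of about 0.07 with 50 photons and 0.05 with 100, so raising the threshold should narrow the peak without moving it much. A few thousand accepted bursts usually make a good histogram. Keep the search settings the same between samples, because measured size and duration depend on them.

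It is worth saving today's burst rate, median burst size and duration, background and laser powers as a reference for later sessions. Those statistics will reveal a change in alignment or sample quality far better than individual bursts can.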